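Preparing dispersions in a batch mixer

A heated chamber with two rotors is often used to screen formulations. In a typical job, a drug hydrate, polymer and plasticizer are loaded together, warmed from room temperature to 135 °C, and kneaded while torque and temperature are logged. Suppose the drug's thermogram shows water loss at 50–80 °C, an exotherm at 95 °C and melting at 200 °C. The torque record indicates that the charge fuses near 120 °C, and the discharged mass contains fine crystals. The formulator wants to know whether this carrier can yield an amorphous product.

Such records can arise when the drug changes faster than the carrier softens. Dehydration leaves a disordered solid, which recrystallizes near 95 °C, before the charge has fused. The melt therefore meets ordinary anhydrous crystals, just as it would in an extruder fed with a preblend. Rejecting the carrier would be premature.

Change the order of addition. Knead the polymer and plasticizer alone at 135 °C until uniform, then cool until the mass itself reads about 65 °C. It must remain workable, at roughly 1,000–10,000 Pa·s, so choose the plasticizer level accordingly. Add the fully hydrated drug and knead vigorously at once, watching that shear heating does not carry the mass beyond the dehydration range. The amount to add is dry batch mass × drug fraction / (1 − hydrate water fraction), and a drug fraction of 0.10 or less is a sensible start.

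This sequence is adapted from limited experience with twin-screw extrusion, and a batch mixer may mix less intensely. Withdraw samples at intervals, examine them under polarized light, and repeat with anhydrous drug to see whether the hydrate offers an advantage.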